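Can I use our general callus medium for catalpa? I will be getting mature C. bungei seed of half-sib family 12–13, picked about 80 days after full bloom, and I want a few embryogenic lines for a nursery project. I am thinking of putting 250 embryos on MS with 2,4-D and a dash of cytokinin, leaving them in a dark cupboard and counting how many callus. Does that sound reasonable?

Best answer: Change the medium before you dissect anything. Yours will produce nothing but brown callus, and continued subculturing will see it die. Use MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L NAA, and you can expect green callus on slightly more than half your explants.

I would also choose a shelf with 16-hour days at about 40 µmol/m²/s. The best lighting isn't certain, but greening normally needs light. If you must use the cupboard, keep a few plates lit and compare them at 20 days before throwing out anything pale. Tally each callus color separately.

Your compact green callus then goes onto lit DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Nearly half should become yellow-green. Put that back on MS, now with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and give it up to about six weeks. Your 250 explants might yield eight to ten embryogenic calli, so plate them all, starting on BA and NAA.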